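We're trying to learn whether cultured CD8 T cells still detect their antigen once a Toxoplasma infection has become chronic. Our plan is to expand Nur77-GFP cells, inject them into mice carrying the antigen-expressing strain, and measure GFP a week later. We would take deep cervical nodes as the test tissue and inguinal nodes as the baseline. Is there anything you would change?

Change both the readout and the baseline. In this kind of infection, day-seven GFP can look alike with and without antigen while full dilution of a division dye differs about fivefold. Inguinal nodes show roughly as much dilution as deep cervical nodes, so using them as background would hide the response.

Label congenically marked donors with CellTrace Violet, and add time-matched recipients infected with the parental strain lacking the antigen. On day seven, compare fully diluted fractions between infections within each node type. If the antigen group is clearly higher, conclude that recognition occurred somewhere in the host, even with equal GFP.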